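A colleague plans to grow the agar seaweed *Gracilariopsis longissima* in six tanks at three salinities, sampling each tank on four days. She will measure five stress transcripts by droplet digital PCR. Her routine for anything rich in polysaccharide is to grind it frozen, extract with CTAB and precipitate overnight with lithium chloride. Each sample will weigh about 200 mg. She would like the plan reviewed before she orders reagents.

Droplet counts arise from RNA that survives extraction and is then copied into cDNA. Molecules lost in the preparation, or broken within the target region, go uncounted however precise the instrument is.

The extraction is therefore the step to change. In this species, phenol-free guanidine lysis followed by a silica column recovers several times as much RNA as her routine, and in better condition. The reason is not established, but abundant polysaccharide is a poor guide to the choice here. The specialist PowerPlant kit also yields little, while phenol-based QIAzol gives poorer integrity.

She should order the ordinary RNeasy Plant Mini kit or make her own lysis buffer of 8 M guanidine hydrochloride, 20 mM MES and 20 mM EDTA. Vortex 150–200 mg of frozen powder in 0.5 mL for one minute, then clear it at 15,000 × g for five minutes. Load the supernatant onto silica with an equal volume of absolute ethanol. Wash once with 3 M sodium acetate (400 µL) and twice with 70% ethanol (500 µL), spin dry and elute in 20 µL of water.

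I recommend proceeding with this substitution and a precautionary DNase treatment for every sample.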